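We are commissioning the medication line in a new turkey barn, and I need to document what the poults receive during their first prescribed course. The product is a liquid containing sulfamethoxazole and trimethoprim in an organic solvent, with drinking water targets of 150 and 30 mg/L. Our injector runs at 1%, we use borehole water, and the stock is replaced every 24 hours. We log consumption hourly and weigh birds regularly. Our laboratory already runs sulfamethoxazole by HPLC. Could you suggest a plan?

Add a trimethoprim assay before you start, and use it on water from the drinkers. A good sulfamethoxazole result cannot vouch for the other ingredient. Trimethoprim can fall to roughly 5% of target while an accompanying sulfonamide arrives normally, even with solvent present and a fresh stock that looks homogeneous. Precipitation is the likely reason. The evidence is limited and concerns another product, so your loss could be smaller and must be measured.

1. Divide each target by 0.01. Your stock must carry 15 g/L of sulfamethoxazole and 3 g/L of trimethoprim. Treat solubility tables as a warning only, because delivery can be worse than saturation predicts.

2. Make a test batch in borehole water and follow it for 24 hours at barn temperature.

3. During the course, collect stock and water from drinkers along the line just before each replacement, then at about 1, 4, 8 and 12 hours. Analyse every sample for both compounds.

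4. Express each result as a fraction of target. Both may lag for up to half a day as the pipes fill. A lasting deficit in one indicates selective loss. Low stock results point to the container, whereas good stock with poor drinker results points downstream.

5. For each compound, multiply drinker concentration in mg/L by consumption in L/kg for each interval, and add these to get daily mg/kg. List anything unassayed as "not determined", with its nominal dose in a footnote saying that much less may have arrived.

6. Check for deposits every day. Flush after the course and continue sampling, as trimethoprim may persist for at least three days.

7. If delivery is poor, try a higher injection rate with correspondingly diluted stock, or a different formulation, and repeat the assays.

Confirm plasma exposure before attributing any response in the poults to both drugs.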